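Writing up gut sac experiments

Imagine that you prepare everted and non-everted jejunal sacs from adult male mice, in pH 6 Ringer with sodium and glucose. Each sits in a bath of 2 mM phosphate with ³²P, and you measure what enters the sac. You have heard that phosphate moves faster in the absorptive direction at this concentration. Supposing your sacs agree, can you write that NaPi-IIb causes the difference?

You can name it as the leading candidate, but not as the established cause. Absorptive flux does exceed reverse flux at 2 mM in this tissue, and at 70 mM the two are far larger and similar. A carrier is the best explanation, though it could be one other than NaPi-IIb, and a lumen-negative voltage may also favor absorption in an unclamped sac.

1. Express both fluxes per unit area and time, because unequal sacs cannot be compared by their counts. Do not label the absorptive value paracellular, as that would overstate passive transport.

2. Mount matched jejunum in Ussing chambers in the same buffer, oxygenated at 37 °C. Allow 30 minutes to equilibrate and clamp to 0 mV, which removes voltage as a driving force.

3. Add 2 mM phosphate and tracer to the mucosal side of one piece and the serosal side of the other. Sample the receivers at 0, 60, 90 and 120 minutes to obtain rates. A gap that persists cannot be due to transepithelial voltage.

4. If absorption remains larger, repeat without sodium or with a NaPi-IIb inhibitor. Loss of the gap without sodium would indicate sodium dependence, while loss with the inhibitor would point more directly to NaPi-IIb.

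5. If the gap closes, estimate passive permeability as blocked or reverse flux per area divided by donor concentration. If it stays open, give total permeability only, since you have not separated the routes.

6. Use 70 mM when passive transport is itself the subject, because carriers saturate and diffusion keeps increasing. That concentration is above the usual luminal range and will not reveal the passive share in the animal.

With only the supposed sac results, write: "Absorptive flux exceeded reverse flux at 2 mM, most likely reflecting a carrier such as NaPi-IIb, with a possible contribution from tissue voltage."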